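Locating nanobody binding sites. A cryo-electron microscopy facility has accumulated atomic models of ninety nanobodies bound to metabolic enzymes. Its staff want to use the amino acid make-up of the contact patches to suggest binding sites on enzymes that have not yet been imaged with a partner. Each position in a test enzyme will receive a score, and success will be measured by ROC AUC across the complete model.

Keep buried residues in the background when estimating amino acid propensities. Calculate L(a) = log[p_epitope(a)/p_background(a)] against all non-contact residues, then sum L around each position, with weights declining out to roughly 22 Å. Much of this score's power comes from distinguishing surface composition from core composition, which whole-model AUC rewards. Comparing contacts only with exposed residues seems fairer, but leaves a much weaker contrast, and adding an exposure term afterwards does not fully recover the loss. The resulting table should therefore not be read as pure nanobody preference.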